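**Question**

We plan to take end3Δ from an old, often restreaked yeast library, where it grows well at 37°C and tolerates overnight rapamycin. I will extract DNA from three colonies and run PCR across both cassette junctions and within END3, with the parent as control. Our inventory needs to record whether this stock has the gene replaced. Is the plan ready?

**Best answer**

That is a remarkably healthy strain for such a costly deletion. Repeated growth favours cells that compensate for a defect, so yours may well carry a suppressor. This misleads people who use the stock to predict survival: fresh end3Δ cells die extensively during 16 hours in rapamycin, and call for acute depletion and an early readout.

For suppression to mislead, however, the answer must depend on the cells' fitness. Yours depends on what occupies one locus, and a compensating mutation elsewhere cannot change that.

Run the PCR as planned. If both junction products appear and the internal product appears only in the parent, record the deletion as confirmed.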